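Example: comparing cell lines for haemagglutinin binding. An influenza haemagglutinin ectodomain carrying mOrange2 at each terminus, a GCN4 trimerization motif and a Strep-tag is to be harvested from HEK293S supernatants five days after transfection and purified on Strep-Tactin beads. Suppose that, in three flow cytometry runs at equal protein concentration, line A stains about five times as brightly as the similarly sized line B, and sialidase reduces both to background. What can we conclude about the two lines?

If the comparison proved misleading despite clean sialidase controls, the fault would have to lie in something that changes sialic acid-dependent signal. One candidate is the probe itself. After five days in culture, some protein may be misfolded, clipped or carrying immature mOrange2, so protein concentration need not equal active fluorescent trimer. However, both lines receive the same preparation, and these losses would dim both. Nonspecific sticking through the tags cannot explain the difference either, because it should survive sialidase.

A second candidate is multivalency. Individual haemagglutinin sites bind weakly, so retention through washing depends on several contacts, and any aggregates would strengthen this dependence. A modest difference in suitable receptor density could thus produce a fivefold difference in staining. This is quite plausible, but it affects only the conversion of brightness into receptor number. Line A would still bind more probe.

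Finally, harvesting could strip glycoproteins from one line, particularly if it needed much longer trypsinisation. With comparable handling, a selective loss of about 80% of binding in all three runs is unlikely. Similar cell size also removes surface area as a reasonable explanation.

The supported conclusion is that line A binds substantially more of this haemagglutinin, giving about five times the signal under these conditions, and that binding to both lines depends on sialic acid. Line A most likely displays more accessible sialylated glycans of the kinds this protein prefers. That does not establish five times as much total sialic acid, a particular linkage, or greater susceptibility to infection.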